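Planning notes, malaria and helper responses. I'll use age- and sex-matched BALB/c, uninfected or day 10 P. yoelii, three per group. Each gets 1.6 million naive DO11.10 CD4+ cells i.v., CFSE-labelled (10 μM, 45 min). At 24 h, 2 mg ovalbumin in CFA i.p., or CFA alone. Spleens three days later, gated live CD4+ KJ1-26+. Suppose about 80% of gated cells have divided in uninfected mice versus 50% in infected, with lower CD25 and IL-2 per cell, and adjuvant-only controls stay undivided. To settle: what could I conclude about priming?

Day 10 spleens will be enlarged and disorganised, so donor cells may lodge or survive differently. That would alter recovery, but division, CD25 and IL-2 are all measured within the KJ1-26+ gate. Both groups get the same naive cells, and lower seeding would, if anything, ease competition for antigen and favour division. Unequal take is therefore a poor explanation for three readouts falling together. Undivided CFA-only controls establish antigen dependence.

I could conclude that ongoing infection impairs early splenic priming of naive CD4+ cells to an unrelated antigen. Priming is reduced but still occurs, and the mechanism remains open. Plot individual mice, since three per group gives only a rough effect size.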